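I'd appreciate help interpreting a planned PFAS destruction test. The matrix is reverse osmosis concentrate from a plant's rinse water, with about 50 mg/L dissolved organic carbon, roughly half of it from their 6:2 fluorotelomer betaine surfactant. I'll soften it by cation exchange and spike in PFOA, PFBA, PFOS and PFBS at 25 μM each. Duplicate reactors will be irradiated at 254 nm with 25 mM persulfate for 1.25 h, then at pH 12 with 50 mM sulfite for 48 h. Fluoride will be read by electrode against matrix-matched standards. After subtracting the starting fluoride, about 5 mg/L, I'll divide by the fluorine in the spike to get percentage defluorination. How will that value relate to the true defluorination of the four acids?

The four acids carry 15, 7, 17 and 9 fluorines, so your spike contains 1.2 mM fluorine, or about 23 mg/L. The electrode will also count fluoride released from the betaine, so its size matters. With 15 carbons and 13 fluorines per molecule, 25 mg/L of betaine carbon means roughly 34 mg/L of organic fluorine, about 1.5 times the spike.

Softening may remove some of this zwitterion, but you cannot count on near-complete removal. UV/persulfate converts fluorotelomers into shorter perfluorocarboxylates, releasing some fluoride, and alkaline UV/sulfite then defluorinates those products extensively. Subtracting the starting 5 mg/L corrects only for fluoride that was already free. Even half the betaine's fluorine would add roughly 75 percentage points.

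Run unspiked, softened concentrate through the same treatment and subtract its fluoride release as an approximate correction, checking loss of the four acids by LC-MS/MS. Alternatively, report overall defluorination against measured total organic fluorine.

As planned, your value will substantially overestimate defluorination of the four acids and could well exceed 100%.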